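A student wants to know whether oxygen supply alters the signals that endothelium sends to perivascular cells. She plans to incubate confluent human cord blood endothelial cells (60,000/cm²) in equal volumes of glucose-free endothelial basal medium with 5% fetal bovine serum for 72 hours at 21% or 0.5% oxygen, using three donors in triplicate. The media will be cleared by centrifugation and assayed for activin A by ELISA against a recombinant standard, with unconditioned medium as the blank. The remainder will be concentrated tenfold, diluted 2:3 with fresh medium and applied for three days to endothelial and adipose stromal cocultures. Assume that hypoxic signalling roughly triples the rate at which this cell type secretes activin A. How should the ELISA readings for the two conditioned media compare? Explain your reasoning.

The medium is glucose-free, and endothelial cells make most of their ATP by glycolysis. The 5% serum supplies only about 0.3 mM glucose, which a confluent monolayer in a typical volume would exhaust within roughly the first day, probably sooner.

Both groups run short, but the consequences differ. At 21% oxygen, cells can partly compensate by oxidising amino acids and fatty acids. At 0.5%, respiration is restricted and cells rely more on glycolysis, so they use up the glucose sooner and have little to fall back on. For most of the 72 hours they would be short of energy, suppressing protein synthesis and probably dying in substantial numbers. Hypoxic signalling cannot triple the output of cells that cannot make the protein.

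The hypoxic reading should therefore fall well short of threefold and may be similar to or below the 21% reading. This would reflect starvation, as could any effects on the cocultures. She should use medium containing about 5.5 mM glucose, confirm that it lasts, and normalise activin A to viable cell number.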